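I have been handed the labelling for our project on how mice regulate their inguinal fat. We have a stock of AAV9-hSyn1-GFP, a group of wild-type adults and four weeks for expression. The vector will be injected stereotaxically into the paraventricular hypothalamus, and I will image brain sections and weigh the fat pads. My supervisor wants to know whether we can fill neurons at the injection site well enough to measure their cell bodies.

The main thing is to get the injection on target, so I will confirm the coordinates in a pilot mouse, using the hSyn1 stock we already have.

I did pause over the promoter. When AAV9-hSyn1 is given systemically to label axons inside inguinal white fat, it can miss both tyrosine hydroxylase-positive and CGRP-positive fibres, although most nerves there contain synapsin. Anti-GFP staining does not recover them, and EF1α is the better starting choice. That evidence is thin and differs between labs, so anyone imaging those axons should check coverage by co-staining.

My vector goes straight into the brain, however, and the cells I will measure are there too. The fat only goes on a balance. hSyn1 is well established in central neurons, and changing to a ubiquitous promoter could add glial signal that I do not want.

I will inject as usual, wait four weeks, verify placement against the atlas and confirm neuronal identity with a counterstain. Then I will outline the labelled cell bodies in correctly targeted animals.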